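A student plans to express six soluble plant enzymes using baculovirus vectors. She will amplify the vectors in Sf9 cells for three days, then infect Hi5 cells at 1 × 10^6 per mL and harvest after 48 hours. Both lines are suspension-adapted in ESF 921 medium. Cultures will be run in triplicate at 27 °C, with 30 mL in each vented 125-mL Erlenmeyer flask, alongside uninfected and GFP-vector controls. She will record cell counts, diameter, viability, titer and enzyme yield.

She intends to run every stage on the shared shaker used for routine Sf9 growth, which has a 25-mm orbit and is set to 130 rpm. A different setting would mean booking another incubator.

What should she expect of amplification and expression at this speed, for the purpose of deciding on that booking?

A shaker has to keep cells suspended and supply oxygen without damaging them. Routine growth shows that this one does so for uninfected Sf9 cells, so the question is whether infection or the change to Hi5 cells asks appreciably more of it.

Oxygen is the most plausible difficulty, because infection can raise respiration and Hi5 cells are relatively demanding. Suppose, generously, that they reach two million per mL before infection stops division, and that each uses half a picomole of oxygen per hour. Demand would then be about one millimole per liter per hour. With only 30 mL in a vented 125-mL flask, a 25-mm orbit at 130 rpm continually spreads liquid over the wall and should be able to supply a few millimoles per liter per hour. These are rough estimates, but they leave a margin. A much fuller flask or a high-density infection would be another matter.

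The Sf9 amplification lasts a day longer, and the cells may keep dividing until the virus spreads. Infection then arrests growth, however, so at ordinary seeding densities their demand should stay near what this shaker already supports.

Could the speed instead be too harsh for swollen, infected cells? Much of the mechanical damage in cell culture comes from bursting bubbles, and smooth swirling creates few of them. ESF 921 is also formulated to protect cells in suspension. Hi5 cells can clump, but these are already suspension-adapted in that medium, and this motion should prevent settling. Slowing down would sacrifice mixing for little likely benefit.

She should therefore expect normal amplification and useful expression, with infected cells enlarging, ceasing to divide and eventually losing some viability. Individual enzymes may still give poor yields because of folding or stability. Her existing controls will help her interpret that, since healthy uninfected cultures and strong GFP expression would point toward the particular construct or its virus stock.

We can be fairly confident that agitation will not limit either stage. She should use the shared shaker at 130 rpm and leave the other incubator unbooked.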